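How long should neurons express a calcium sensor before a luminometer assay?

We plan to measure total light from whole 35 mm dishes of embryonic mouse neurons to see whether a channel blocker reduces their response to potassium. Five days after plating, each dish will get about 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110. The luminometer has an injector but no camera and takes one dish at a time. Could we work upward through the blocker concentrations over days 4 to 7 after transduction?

A curve collected that way could credit your blocker with inhibition that it never caused. Under this transduction protocol, Orange CaMBI 110 forms extensive fluorescent puncta by day 5. Punctate neurons yield little light with furimazine and fail to respond when stimulated. Your highest concentrations would land on aggregated cultures, and a luminometer can't show you which cells are affected. Dividing by baseline won't restore a missing response.

The most useful change is to express BRIC instead and use 100 µM diphenylterazine as the substrate. It produces no puncta in neurons under the same protocol, and it gives larger responses than Orange CaMBI 110 even after punctate cells are discounted. Include vehicle dishes in every session and randomize the order of concentrations.

If you are committed to Orange CaMBI 110, work as follows.

1. Stagger plating and transduction so that every dish is read on day 4 after receiving virus. Don't count on a lower dose to buy time, since that remedy is unproven.
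2. In a pilot culture, count diffuse and punctate cells on a fluorescence microscope on days 3, 4 and 5. If you can borrow a luminescence microscope, give a sister dish furimazine and then potassium, and compare the two kinds in one field.
3. Inspect each assay dish by fluorescence before reading it, because day 4 cultures can contain punctate cells too.
4. You can't remove individual cells from a summed signal, so set a rule for rejecting dishes in advance. Report the punctate fractions and the share of dishes rejected.
5. Add 100 µM furimazine, read the baseline, and inject potassium to about 30 mM final.
6. Replace any weak culture with widespread puncta instead of incubating it longer.

Since your instrument rules out cell-by-cell exclusion, I would order the BRIC virus and build the assay around it.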